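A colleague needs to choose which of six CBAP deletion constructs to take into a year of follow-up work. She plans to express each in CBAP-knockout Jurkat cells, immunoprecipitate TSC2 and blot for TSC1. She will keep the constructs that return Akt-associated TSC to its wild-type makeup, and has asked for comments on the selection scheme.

This screen could pass every construct, including inactive ones, because knockout Jurkat cells already look wild type with TSC2, TSC1 or TBC1D7 as bait. The defect she wants to rescue, excess TSC1, shows up in pan-Akt pulldowns.

She should precipitate total Akt from each line, including parental and empty-vector cells, with an IgG control. After blotting for Akt, TSC1 and TSC2, she should calculate TSC1/TSC2 and confirm that TSC2/Akt is steady, which separates composition from amount bound. The constructs to keep are those that bring TSC1/TSC2 in the Akt eluate back to the parental value.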